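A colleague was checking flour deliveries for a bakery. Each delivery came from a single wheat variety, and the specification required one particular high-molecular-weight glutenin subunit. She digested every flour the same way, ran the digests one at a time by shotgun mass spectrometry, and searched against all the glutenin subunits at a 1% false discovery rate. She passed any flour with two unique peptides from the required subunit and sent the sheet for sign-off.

These passes need another look. Glutenin subunits resemble each other, and wheat without the gene can still yield a few supposedly unique peptides, even at that error rate. Failing only flours with none might fail nothing.

Pool the subunit's exclusive peptides from all runs to define its observable sequence. For each flour, plot the percentage of that sequence covered against those peptides' mean abundance. Pass flours with strong signal almost throughout, treat scattered traces as probable absence, and hold anything between. Include known positive and negative varieties, and verify representative decisions by sequencing.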